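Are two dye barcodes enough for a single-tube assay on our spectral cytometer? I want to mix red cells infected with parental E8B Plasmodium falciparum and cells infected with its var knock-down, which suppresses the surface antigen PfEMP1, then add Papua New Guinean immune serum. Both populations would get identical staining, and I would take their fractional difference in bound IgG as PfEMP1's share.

Add a third barcode for a stage-matched E8B knockout of SBP1, a protein that moves PfEMP1 to the surface. In conventional flow assays with such sera, the E8B knock-down holds roughly twice the IgG that this knockout does, probably because some PfEMP1 persists. Sharing a tube cannot remove a difference between the cells themselves. Correct each population for uninfected-cell fluorescence and its own malaria-naive serum mean. Then calculate (parent − knock-down)/parent and (parent − knockout)/parent, and publish both whenever they disagree.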